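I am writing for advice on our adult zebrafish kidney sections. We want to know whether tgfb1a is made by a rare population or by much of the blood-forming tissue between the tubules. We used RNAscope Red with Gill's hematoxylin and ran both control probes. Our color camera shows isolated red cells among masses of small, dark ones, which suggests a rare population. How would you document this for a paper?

Your rare population may be just the most visible part of a common one. Hematoxylin in tightly packed cells can obscure sparse red dots while leaving strong expressers conspicuous. Because the reaction product also fluoresces, your priority is to reimage the existing slides with a TRITC/Cy3 cube.

Pair every color photograph with a fluorescence exposure that captures weak dots, and use that exposure for the negative probe too. Tubules and erythrocytes can glow on their own, so discount signal that is smeared or also appears in green. Superimpose the pictures, trace cells on the color image, and count fluorescent dots, leaving border dots unallocated.

Choose brightness, size and count criteria met by less than 1% of negative-control cells. Describe a cell as "not detected" only if it fails them and your positive control worked.

Support for this comes from qualitative observations in mouse marrow, so calculate what proportion of your fluorescence-positive cells looked negative in color, and repeat with slightly altered criteria. Publish both views with controls, giving prevalence and signal strength separately.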